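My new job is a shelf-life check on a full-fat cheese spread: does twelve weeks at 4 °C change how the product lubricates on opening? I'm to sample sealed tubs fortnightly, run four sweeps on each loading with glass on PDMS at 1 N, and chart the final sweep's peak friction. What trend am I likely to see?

I notice that the specimen gets worked three times before the reading that counts. A test that remodels its sample can wipe out the history I'm trying to detect.

In this spread, rubbing probably turns dispersed droplets into a fat layer, lowering the peak. I'd expect low values throughout, and perhaps a flat chart that wrongly suggests storage does nothing. That last part is only a suspicion, since the effect is known to vary with recipe and I don't know how it varies with age.

At every time point, then, I'll load several fresh aliquots, rest them equally, skip running-in, and take their mean first sweep as the product's Stribeck curve. Its peak goes on the chart. Later sweeps get averaged by sweep number, and plotting the fall from first to third against age should show whether storage also weakens shear stability.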